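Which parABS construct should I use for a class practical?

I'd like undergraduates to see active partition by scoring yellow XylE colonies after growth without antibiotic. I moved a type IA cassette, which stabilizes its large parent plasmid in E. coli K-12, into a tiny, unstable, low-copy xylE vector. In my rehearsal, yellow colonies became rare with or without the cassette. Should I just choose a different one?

Plates like these can result from moving a working cassette into cramped surroundings. ParB travels along DNA from parS and can shut down the nearby replication gene or xylE. Another type IA cassette could do likewise. Keep yours, enclose it between two symmetric, tight-binding lac operators, and add lacIq to the vector. The extra LacI is essential, since unoccupied operators won't halt ParB. Keep all vector genes outside, and skip IPTG. This fix is only lightly tested, so rehearse again with and without lacIq, alongside matching empty vectors.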